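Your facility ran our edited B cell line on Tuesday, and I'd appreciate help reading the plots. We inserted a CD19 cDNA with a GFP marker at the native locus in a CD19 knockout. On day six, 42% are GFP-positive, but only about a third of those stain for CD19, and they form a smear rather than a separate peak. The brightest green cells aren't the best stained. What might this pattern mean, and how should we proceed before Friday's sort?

My best bet is that many green cells lack a correct insertion, assuming GFP has its own promoter.

1. Episomal or randomly integrated donor gives bright GFP without CD19. Compare a donor-only control, and delay sorting until it fades, usually by day 10 to 14.
2. Correct insertions may express poorly. At some loci, GFP's own promoter may suppress the native one, despite an intervening polyadenylation signal. Also check the sequence for frame, signal peptide and polyadenylation signal. Intracellular CD19 without surface staining suggests poor trafficking or failed 2A separation.
3. Weak staining or overcompensation could hide positives. Restain beside parental and knockout cells with APC anti-CD19, Fc block and viability dye.

Before Friday, restain and run PCR across both junctions. If parental cells stain cleanly, sort live double positives nearest parental CD19 levels, then recheck after a week and clone if the smear persists. If correctly targeted clones still lack CD19, rebuild as CD19-P2A-GFP without an internal promoter, so that green reports CD19 expression.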